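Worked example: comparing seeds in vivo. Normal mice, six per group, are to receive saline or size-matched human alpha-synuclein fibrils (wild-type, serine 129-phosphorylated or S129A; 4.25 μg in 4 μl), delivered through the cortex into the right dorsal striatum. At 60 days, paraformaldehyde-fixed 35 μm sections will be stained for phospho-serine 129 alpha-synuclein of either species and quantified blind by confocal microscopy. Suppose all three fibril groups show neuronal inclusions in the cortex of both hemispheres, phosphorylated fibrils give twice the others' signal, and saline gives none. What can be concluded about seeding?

I first need to know whose protein is being stained. The antibody recognises both species, and the needle passes through cortex, so injected fibrils could conceivably be mistaken for new inclusions. Near the track that is credible, but large fibrils diffuse poorly, and diffusion would hardly put them inside neurons of the opposite hemisphere. More decisively, S129A fibrils cannot carry phospho-serine 129. The inclusions in that group must therefore contain mouse protein, and the clear saline brains argue against injury or background staining as their source.

I then wonder about the twofold difference, since the phosphorylated seeds arrive already bearing the epitope and could reach both cortices by retrograde axonal transport. To account for the excess, that material would have to equal the entire seeded signal in the other groups. Only a small fraction of 4.25 μg should reach those cell bodies, and it faces 60 days of phosphatases and proteolysis, with the exposed C-terminus particularly vulnerable. Meanwhile, seeded mouse aggregates grow and become heavily phosphorylated. Residual inoculum is therefore unlikely to contribute much, as a mouse-specific antibody could confirm. Equal mass and matched size also make a twofold difference in particle number unlikely.

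I would conclude that all three fibril types seed aggregation of endogenous alpha-synuclein in both cortices, and that phosphorylated fibrils induce about twice the phospho-serine 129 pathology at 60 days. Phosphorylation of the seed is unnecessary for seeding but enhances it in this model, whether through uptake, transport, persistence or templating.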